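What does "specific" really promise? Take a mouse line used to delete genes in brown fat. Test the likely organs and it looks clean. Survey broadly with a fluorescent reporter, and you find that it also acts in a few cells of the choroid plexus, a small brain structure that people seldom dissect.

Or take the PCR that sorts Listeria into serotypes. Certain strains, having lost or acquired marker genes, produce the bands of a serotype to which they don't belong, and inflate its total. In each case, the promise covered only what somebody had examined.

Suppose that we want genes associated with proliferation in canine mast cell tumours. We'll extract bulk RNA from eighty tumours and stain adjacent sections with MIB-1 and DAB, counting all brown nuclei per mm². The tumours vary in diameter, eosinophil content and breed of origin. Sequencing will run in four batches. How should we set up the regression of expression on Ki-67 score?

Look first at the predictor. It names a population by one signal, so it also absorbs whoever else gives that signal. Brown nuclei are our PCR bands, and granulocytes are our overlooked choroid plexus. They can raise the score while contributing their own RNA, and we would announce eosinophil genes as proliferation genes.

Granulocytes in these sections often stain weakly and nonspecifically, which inflates even positive density. Those mimicking strains give the very same bands, but our mimics tend to be paler, and we can use that. Regress on strong nuclei per mm², with batch in the model. Start the strong class below 70, where 0 is darkest and 255 lightest, and tune it to exclude recognisable granulocytes. Because this seems to reduce the bias without ensuring tumour specificity, repeat the regression without tumours whose inflammatory cells exceed 10% of tumour cell numbers.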